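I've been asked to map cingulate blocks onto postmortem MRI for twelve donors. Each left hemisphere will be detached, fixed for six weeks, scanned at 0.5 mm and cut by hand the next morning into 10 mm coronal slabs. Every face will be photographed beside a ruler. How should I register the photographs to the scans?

Fixation shrinkage is the obvious worry, but both scan and photographs come after fixation, only a day apart.

More interesting is that any surface model dictates a shape before seeing the data. If that shape is wrong, the parameters left free take up the error. In cattle genetics, declaring a noisy DNA prediction noiseless should similarly shrink its estimated genetic correlation with the real trait.

For that to happen, though, the assumption must be false. In a whole brain it can be: the hemispheres probably slip past each other under the knife, leaving a step in depth that one smooth surface cannot follow. Cingulate blocks then get misplaced. My specimens will each be a single hemisphere before they ever enter the scanner, so there is no second half to slip against.

I'll fit one gently curved surface per face, going from rigid to affine to 3D deformation, look over the gray-white overlays as usual, and carry the block outlines across with that one mapping.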